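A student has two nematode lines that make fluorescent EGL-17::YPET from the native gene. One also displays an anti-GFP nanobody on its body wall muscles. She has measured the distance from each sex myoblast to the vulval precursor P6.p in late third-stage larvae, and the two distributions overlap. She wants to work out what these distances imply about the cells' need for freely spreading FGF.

Treat the extracellular space as one compartment. Ligand arrives at rate S, clears with rate constant k and is captured by muscle with rate constant q. At steady state, C = S/(k + q), so the fraction remaining is k/(k + q).

Cells arrive normally whenever C exceeds their requirement. Overlapping distributions can therefore mean that spreading is unnecessary, that enough ligand remains, or that q is nearly zero. A compatible tag cannot exclude the last case, and this nanobody trap, although effective for Wnt, captures no visible EGL-17::YPET.

She must therefore raise q and observe it directly. She should express the ligand's receptor isoform, EGL-15(5A), from a single-copy myo-3 transgene and confirm that muscles near the source gain fluorescence only with that transgene.

To test whether C has fallen, she should compare ligand in correctly placed, stage-matched myoblasts from sink and control larvae with a Mann–Whitney test. This holds distance from the source constant.

Because q is finite, some ligand always remains. She should expect only about half the cells to be misplaced.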